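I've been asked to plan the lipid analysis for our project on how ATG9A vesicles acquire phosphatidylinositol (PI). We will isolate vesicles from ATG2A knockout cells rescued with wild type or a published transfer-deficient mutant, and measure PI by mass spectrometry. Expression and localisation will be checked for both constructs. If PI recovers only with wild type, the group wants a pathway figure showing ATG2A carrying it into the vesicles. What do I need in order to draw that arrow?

The arrow depends on the mutant having lost transfer specifically. ATG2A is also a tether, and I should expect this mutant to tether badly in vitro. Since that expectation rests on bench experience, I need to measure the size of any defect myself. With both activities impaired, low PI would not tell me which one matters, and our expression and localisation checks wouldn't help.

1. I'll purify mutant and wild type and prepare 100 nm liposomes. Donors will be 66% DOPC, 30% DOPE, 2% NBD-DOPE and 2% rhodamine-DOPE. Acceptors will be 60% DOPC, 15% DOPS, 15% DOPE, 5% PI3P and 5% DGS-NTA.
2. I'll combine them at 25 µg/mL each in 25 mM HEPES pH 7.5, 300 mM NaCl and 1 mM TCEP.
3. I'll run both proteins side by side at a few concentrations around 250 nM, with a no-protein control. Protein without liposomes will expose aggregation.
4. I'll read absorbance at 405 nm and fluorescence at 485/535 nm in the same wells for 90 minutes at room temperature. The absorbance is the crucial addition, as it reports tethering, and poor tethering could by itself explain weak dequenching.
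5. I'll add 0.5% DDM, take the maximum after 50 minutes, and calculate transfer as (F − initial F) / maximum F.
6. If both readouts fall, I'll check protein quality, then repeat both for each protein with 100 nM WIPI4 or His-tagged LC3B. These improve wild type, but recovery of the mutant's tethering isn't assured.

If transfer proves normal, I can't call the mutant transfer-deficient under these conditions. If it tethers normally without transferring, failed PI recovery supports an arrow labelled "requires ATG2A lipid transfer". If tethering stays low, I'll make the arrow dashed and say in the legend that the data fit a need for transfer but cannot exclude impaired tethering.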